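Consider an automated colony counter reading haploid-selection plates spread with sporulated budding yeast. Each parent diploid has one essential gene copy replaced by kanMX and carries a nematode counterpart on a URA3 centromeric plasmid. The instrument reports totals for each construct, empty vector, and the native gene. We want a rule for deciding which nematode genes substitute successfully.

Subtracting empty-vector counts is customary, but cannot exclude rescue. Totals equal background plus visible rescued colonies, so weak rescue can vanish within background variation. Roughly a third of rescues may be missed, native ones included.

A tetrad, however, contains exactly two deletion spores, which normally die. A third survivor therefore suggests rescue. Hence, dissect every negative with both controls, grow nonselectively for a week, and accept recurring G418-resistant, Ura-positive, 5-FOA-sensitive spores of any size. Evidence is limited and mixed across laboratories, so measure your counter's misses against these dissections.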